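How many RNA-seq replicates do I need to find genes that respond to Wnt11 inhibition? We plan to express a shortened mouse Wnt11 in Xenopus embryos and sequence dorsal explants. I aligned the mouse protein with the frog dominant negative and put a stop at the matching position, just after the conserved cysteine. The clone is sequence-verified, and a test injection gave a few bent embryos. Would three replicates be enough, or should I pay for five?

Best answer: First build several nearby truncations, including yours and one about 12 residues shorter. Replicates cannot fix a weak inhibitor, and a good endpoint may not transfer between orthologs even with that cysteine retained. The same shortening strengthens human WNT11 but weakens frog Wnt11b, so mouse needs its own test.

Inject equal mRNA doses into siblings, alongside full-length ligand and the frog inhibitor. Blot a shared epitope and normalize to loading. Choose a construct that accumulates well and increases absent pitx2c, since bilateral expression suggests overactivation. Then plan replicates around that construct.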